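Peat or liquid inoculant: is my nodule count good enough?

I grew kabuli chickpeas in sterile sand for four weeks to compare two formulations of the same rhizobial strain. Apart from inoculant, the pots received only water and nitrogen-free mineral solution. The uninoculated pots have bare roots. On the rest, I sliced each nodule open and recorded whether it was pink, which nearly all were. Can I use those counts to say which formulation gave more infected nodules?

Counting pink interiors is the standard approach, and its weakness appears when chickpeas are given a cytokinin such as benzylaminopurine. They can then grow pseudonodules that turn pink without rhizobia, so infection has to be read from cells in stained sections.

Your plants got only inoculant, water and minerals, so that problem does not arise. Use the counts you have. Work out pink nodules per plant, compare the formulations with pots as replicates, and state that you scored by internal colour. There is no need to add sectioning for this question.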